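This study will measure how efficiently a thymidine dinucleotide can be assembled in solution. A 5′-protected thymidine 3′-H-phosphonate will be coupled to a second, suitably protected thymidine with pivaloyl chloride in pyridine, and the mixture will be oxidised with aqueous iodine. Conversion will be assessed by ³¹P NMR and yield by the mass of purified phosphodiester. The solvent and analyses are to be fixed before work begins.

The solvent choice depends on where the phosphorus sits. With an axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate, pyridine can take the place of the anomeric phosphorus group and give a major N-glycosyl pyridinium by-product. There, 2,6-lutidine in both stages is a workable alternative. Our thymidine carries its phosphorus on O-3′, so its anomeric carbon has no such group to lose. We will therefore couple and oxidise in pyridine as usual, follow conversion by ³¹P NMR, and report the isolated yield.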